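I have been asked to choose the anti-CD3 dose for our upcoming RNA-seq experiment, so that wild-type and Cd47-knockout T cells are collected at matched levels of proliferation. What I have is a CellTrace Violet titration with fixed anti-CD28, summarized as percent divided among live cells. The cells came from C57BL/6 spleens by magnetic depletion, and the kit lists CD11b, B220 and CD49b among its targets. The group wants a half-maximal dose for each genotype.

I should get CD3, CD4, CD8 and NK1.1 stains on both genotypes, before labeling and at harvest, ahead of fitting any curve. Immature NK cells without CD11b, B220 or CD49b would have passed this magnet, and knockout spleens supply more of them. They dilute dye too, more readily in knockouts, probably on IL-2 from the T cells. Their contribution could therefore change with dose and shift my midpoint.

If the old files lack those channels, I need a new titration. I will record CD3−CD4−CD8−NK1.1+ cells as a share of live singlets and plate the target T-cell count divided by the CD3+ fraction. Then I will fit the curves to NK1.1-negative CD4+ and CD8+ cells, because CD3 dims with stimulation.

Bulk RNA will include NK transcripts however I gate. If carryover is unequal, I will sort CD4+ and CD8+ cells from both groups, verify purity and confirm the doses on that material. There is little evidence on how far the curves might move, so I will overlay the gated and ungated fits.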